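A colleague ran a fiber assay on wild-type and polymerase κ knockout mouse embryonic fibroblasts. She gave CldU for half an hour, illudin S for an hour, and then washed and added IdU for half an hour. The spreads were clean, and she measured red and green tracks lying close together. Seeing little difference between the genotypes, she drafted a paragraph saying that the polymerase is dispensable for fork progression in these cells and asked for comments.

The IdU went on as soon as the illudin S came off. This compound has to be reduced before it can form adducts, and the replication defect takes hours to build. Her pulse may simply have ended too early, so the conclusion should wait.

The essential repair is about three hours in drug-free, label-free medium before IdU. She should record the baseline with 25 µM CldU for 30 minutes, wash, and apply 50 ng/ml drug for an hour. Washout and the wait come next, then 30 minutes of 250 µM IdU and harvest after a cold PBS wash.

She must also give up pairing tracks, because after four unlabeled hours, proximity does not identify a shared fork. Instead, she should compare the two length distributions and report the IdU median over the CldU median. Vehicle dishes of both genotypes, handled on the same clock, should come out close to one.

Support for this timing is thin and comes from human cells. A pilot with zero-, one- and three-hour waits would show the earliest point at which a known deficient control, such as PCNA-K164R, clearly departs from wild type. It would also verify her drug stock.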